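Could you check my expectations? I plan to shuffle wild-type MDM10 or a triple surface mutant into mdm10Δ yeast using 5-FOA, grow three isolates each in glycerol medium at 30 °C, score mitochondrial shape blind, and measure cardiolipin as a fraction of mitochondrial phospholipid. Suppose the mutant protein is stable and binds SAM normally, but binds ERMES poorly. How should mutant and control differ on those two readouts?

The mutant should have more cells with rounded or clumped mitochondria and a lower cardiolipin fraction, while the wild-type control should keep its tubular network. I'd expect defects no worse than the deletion's, with their size depending on how much ERMES binding remains.

Mdm10 anchors ERMES in the outer membrane, and those ER contacts help maintain tubular shape and supply lipids, including the precursors for cardiolipin. Normal SAM binding should largely preserve outer membrane protein assembly, but it won't replace the tether. Since the protein is stable, you can reasonably attribute the differences to its weakened ERMES interaction.

I did wonder whether adaptation could hide the effect, because ERMES mutants can pick up suppressors and glycerol selects for cells that respire well. But shuffling keeps them complemented until the 5-FOA step, and a partial defect exerts less selection than a null. Suppressors are unlikely to take over all three fresh isolates, and one rescued isolate would stand out. Both strains share the medium's boost to cardiolipin, so your comparison should hold.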